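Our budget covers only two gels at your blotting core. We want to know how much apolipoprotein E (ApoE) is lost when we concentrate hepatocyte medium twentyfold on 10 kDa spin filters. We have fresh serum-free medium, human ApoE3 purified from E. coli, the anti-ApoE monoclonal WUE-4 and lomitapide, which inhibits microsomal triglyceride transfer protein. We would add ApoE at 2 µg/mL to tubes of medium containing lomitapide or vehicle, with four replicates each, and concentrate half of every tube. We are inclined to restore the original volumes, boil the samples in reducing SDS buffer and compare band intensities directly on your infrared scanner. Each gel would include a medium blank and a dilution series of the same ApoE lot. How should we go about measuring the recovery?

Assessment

Lomitapide changes lipoprotein assembly inside cells, so my first thought is that it could alter ApoE lipidation and therefore how much sticks to a filter. But these tubes contain fresh medium and purified protein, with no cells or transfer protein for it to act on. Both arms contain the same form of ApoE, and I have no good reason to expect a hidden difference between them.

Could a weaker band reflect poorer detection instead of loss? WUE-4 recognises human ApoE3, and every lane contains the same bacterial lot, so isoform and glycosylation cannot vary. Concentration might promote aggregation, but boiling in reducing SDS should dissociate the aggregates and present the epitope equally. ApoE is about 34 kDa, well above the cutoff, so missing protein would mostly be left on the membrane or plastic, which is exactly the loss being measured.

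Unequal volumes or sample composition could also distort the bands. Restoring the original volume removes the twentyfold factor and brings retained medium proteins back to about their starting level, while salts pass through the filter. Saturation could conceal a loss, but 10 µL at 2 µg/mL contains 20 ng, a reasonable amount for an infrared blot, and the dilution series will show whether the response is proportional. The blank will reveal any background band from the medium.

That leaves capacity and variation between gels. Eight tubes split in half give sixteen samples, or eight per gel. A blank, five standards and a ladder bring that to fifteen lanes, so two gels suffice, and differences in transfer largely cancel within pairs on the same gel.

I am confident you can go ahead as planned. Run each restored sample beside its unconcentrated half, with two tubes from each condition per gel, and divide their background-subtracted intensities within the range of the standards. The mean and spread of those ratios give the recovery of your added ApoE, and one minus the recovery gives the loss.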